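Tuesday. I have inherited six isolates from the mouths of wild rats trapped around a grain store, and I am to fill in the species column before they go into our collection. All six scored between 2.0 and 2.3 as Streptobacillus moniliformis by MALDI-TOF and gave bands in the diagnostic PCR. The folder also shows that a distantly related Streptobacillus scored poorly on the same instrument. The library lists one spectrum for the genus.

That failed relative tempts me to trust the scores, but it only shows that we reject distant organisms. A sister at roughly 90% genome identity could still pass, with no entry of its own to win the match. Shared primer sites could give me the bands as well. For now I will write "Streptobacillus sp.", with the presumptive species in the notes, regardless of host.

I need nearly full-length 16S, including the variable first 300 bases, to compare with type strains. True members should reach about 99.8%, and a 98% cutoff would admit sisters.

Then I will align and concatenate groEL, recA and gyrB for a bootstrapped maximum-likelihood tree containing type strains and several confirmed isolates. Only isolates within the species cluster get the name. Any on a neighbouring branch need two-way average nucleotide identity against the type strain, judged at 95–96%.

All six calls may prove right. The error's frequency is unknown and other labs' findings are mixed, so I should add confirmed spectra and test whether our scores and dendrogram separate the nearest relative.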